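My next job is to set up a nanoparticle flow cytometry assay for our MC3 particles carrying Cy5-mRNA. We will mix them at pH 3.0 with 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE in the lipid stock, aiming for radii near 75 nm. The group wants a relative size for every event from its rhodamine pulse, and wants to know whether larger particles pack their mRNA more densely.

Everything depends on the exponent linking pulse to radius. I would instinctively put a phospholipid in the shell and take a square root, but in this formulation premixed Rhod-DOPE fluorescence grows roughly with radius cubed. Reading the particles in flow doesn't change their dye content. An event five times brighter than another has about 1.7 times the radius, where a square root would give 2.2.

After subtracting background and spillover, I need two quantities:

Relative radius = (rhodamine / median rhodamine)^(1/3).

Relative mRNA per volume = Cy5 / rhodamine.

I expect the second to be nearly flat across sizes, because both signals follow volume. If I read rhodamine as area, that flat line would persuade me that larger particles are more dilute.

Should the group want area too, I will replace half the DMPE-PEG with 0.35 mol% Atto-488-DMPE-PEG, which follows radius squared. For the present question, the cytometer template gets the cube root for size and the plain ratio for packing density.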